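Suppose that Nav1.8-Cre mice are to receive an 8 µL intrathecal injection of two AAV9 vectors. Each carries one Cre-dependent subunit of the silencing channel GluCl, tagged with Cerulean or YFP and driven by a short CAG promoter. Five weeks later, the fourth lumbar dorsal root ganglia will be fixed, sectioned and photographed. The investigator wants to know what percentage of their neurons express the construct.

Such counts usually come from staining the tags with anti-GFP and calling each neuron positive or negative. With these vectors, the channels work, but sections stain so weakly that the calls are difficult.

Begin by staining a few sections from injected and uninjected mice, keeping adjacent sections RNase-free. Image them identically and plot intensity per neuron. Antibodies will serve if positive cells form a distinct group, the remainder match uninjected tissue, and moving the threshold barely alters the count.

Failing that, detect tag mRNA by RNAscope, which gives countable signal here, although it has not been proved more accurate. Pretreat the saved sections with hydrogen peroxide and protease, hybridise the eGFP probe (Cat. No. 400281) for 2 hours at 40°C, amplify, and develop with Fast Red. Count neurons exceeding the mean plus two standard deviations of matching negative-probe sections. Score injected Cre-negative mice to measure leak with either method, expecting under a tenth of neurons by RNAscope.

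Because the probe recognises either subunit and working channels need both, report its result as the percentage positive for tag mRNA.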